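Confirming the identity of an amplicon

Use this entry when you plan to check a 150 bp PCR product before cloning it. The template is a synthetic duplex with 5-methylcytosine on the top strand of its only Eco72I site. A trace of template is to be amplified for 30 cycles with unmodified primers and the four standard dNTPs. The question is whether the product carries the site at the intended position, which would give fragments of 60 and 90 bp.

Expect complete digestion. Eco72I cuts short duplexes only partly when the molecules in the digest themselves carry a methyl group on one strand of the site's central CpG. Here those molecules are PCR copies built from ordinary nucleotides, so they are unmethylated, and the original template is too scarce to see.

1. Purify the product, because leftover PCR components can interfere with digestion.
2. Digest an aliquot at 37 °C according to the supplier's instructions. The copies need no extra enzyme or time on account of their template.
3. Incubate a second aliquot without enzyme to mark the full-length position. Methylated control duplexes would add nothing, as there is no protection to measure.
4. Run both beside a ladder on a gel that resolves 60, 90 and 150 bp, so that you can check the site's position.
5. Treat a substantial full-length band in the digest as a routine problem, such as weak enzyme or a mixed product, since PCR doesn't copy methyl groups.
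6. If the product converts to the two predicted fragments, go ahead with cloning.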